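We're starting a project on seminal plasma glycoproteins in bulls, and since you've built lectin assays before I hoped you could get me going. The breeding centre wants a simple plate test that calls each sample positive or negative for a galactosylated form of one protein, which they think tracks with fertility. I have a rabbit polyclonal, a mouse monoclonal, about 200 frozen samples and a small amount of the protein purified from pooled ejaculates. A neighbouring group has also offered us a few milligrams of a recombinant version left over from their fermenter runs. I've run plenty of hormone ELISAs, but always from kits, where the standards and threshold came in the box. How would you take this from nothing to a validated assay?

I'd build an antibody capture, lectin detection ELISA, alongside a sandwich ELISA for total protein so that abundance isn't mistaken for galactosylation.

- Define the sugar first. Spend a little purified protein on mass spectrometry or lectin blots with glycosidase controls. ECL suits terminal beta-galactose, while GSL-I B4 suits alpha-galactose, which cattle also make. Sialic acid masks ECL binding, so decide whether you want exposed or total galactose.
- Ask which host made the recombinant. E. coli and ordinary yeast won't supply the right galactosylation, but it could serve as the total protein standard. Don't assume it's a negative either. Yeast-made protein can bind ECL, GSL-I and EEL, possibly through high-mannose glycans, so a threshold based on it could hide real positives. This doesn't happen everywhere, so test a dilution series with your lectin beside the digested negative below.
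- Make the controls. Aliquot a large seminal plasma pool as your calibrator in arbitrary units, plus high, low and borderline controls. Use galactosidase-treated native protein as the negative, beside a mock digest, and check that it is captured equally and reads near the no-sample wells.
- Set up the plate. Try each antibody at 2 micrograms per mL, a carbohydrate-free blocker, seminal plasma dilutions from 1:100 to 1:100,000, and biotinylated lectin at 0.5 to 5 micrograms per mL with calcium, followed by streptavidin-HRP and TMB. Antibody glycans bind lectins, so include no-sample wells and deglycosylate or periodate-treat the antibody if needed.
- Validate the measurement. Check dilutional parallelism, sugar competition, signal loss with galactosidase, freeze-thaw stability and recovery (80 to 120%), aiming for CVs below 10% within plates and 15% between days.
- Set the threshold last. Split the samples by bull, choose a cutoff by ROC analysis against fertility records in two thirds, then test it blind on the rest. Include a retest zone, and confirm it in new bulls before anyone makes breeding decisions.

If antibody background persists, try lectin capture with antibody detection, though other glycoproteins will compete.

Before thawing anything, find out how many bulls are represented, how good their fertility records are, and whether the samples contain extender, since milk and egg yolk bring their own glycoproteins.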